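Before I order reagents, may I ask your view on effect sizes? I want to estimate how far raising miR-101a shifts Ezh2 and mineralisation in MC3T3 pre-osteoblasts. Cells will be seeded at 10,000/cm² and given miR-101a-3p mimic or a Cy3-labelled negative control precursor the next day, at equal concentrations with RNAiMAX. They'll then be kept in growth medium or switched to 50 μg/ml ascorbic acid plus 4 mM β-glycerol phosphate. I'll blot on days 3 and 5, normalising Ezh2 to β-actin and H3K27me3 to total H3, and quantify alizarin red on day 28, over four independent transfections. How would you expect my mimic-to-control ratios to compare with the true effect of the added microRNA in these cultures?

Your two arms share the lipid, RNA concentration, seeding density and medium, so the general burden of transfection should largely cancel. What remains different, apart from the microRNA's activity, is mainly the control's sequence and its Cy3 label. Could that make one arm more toxic? It would need to cause appreciable unequal cell loss or lasting stress, and a dye on a short control RNA is unlikely to do that at ordinary doses. Your blots are normalised to actin and H3, which removes simple differences in cell number. Alizarin red is more sensitive to density, but these cells should reach confluence early in the four weeks, making up small initial losses. If miR-101a itself slows growth, that belongs to the effect you're measuring.

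The denominators also need to hold still. Actin would have to shift substantially between arms to mimic or mask a clear fall in Ezh2, which is unlikely when you compare the same day and medium. Total H3 is the appropriate reference for H3K27me3 because it tracks the chromatin loaded.

The mimic will fade well before day 28, but an early change in differentiation can leave a lasting difference in mineral. Your endpoint therefore measures the consequence of one early dose, which is the treatment these cultures received. Sustained overexpression could give a different size of effect.

I'd expect your ratios to approximate the true effect, with no substantial bias in either direction, provided the blots and dye measurements are in their linear ranges. The likeliest pattern is Ezh2 below control on days 3 and 5, a smaller or later fall in H3K27me3 as existing marks are diluted or removed, and more mineral in osteogenic medium. Growth-medium wells should barely mineralise, so treat them as a baseline and calculate the mineral ratio from the osteogenic wells. I'd order the reagents as planned.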